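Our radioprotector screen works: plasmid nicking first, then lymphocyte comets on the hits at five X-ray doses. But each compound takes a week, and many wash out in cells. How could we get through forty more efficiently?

I'd put a cheap cell-based filter ahead of the comets and drop to one X-ray dose. Plasmid nicking rewards almost any hydroxyl radical scavenger, whereas in cells a compound has to get in and compete with abundant endogenous scavengers, which probably explains most of your losses. Some scavengers may also damage cellular DNA themselves, hiding protection. This varies with cells and assay, so check your old failures at 0 Gy: a curve that starts well above vehicle and stays flat points to the compound.

For the forty, I would work in batches of eight to ten:

- Check solubility and lymphocyte viability in 96-well plates at 10, 100 and 1,000 µM, then take forward the highest concentration leaving about 90% viable.
- Pretreat for 30 to 60 minutes and irradiate the batch together on ice. Choose a dose from the upper linear part of your existing curves, probably 4 to 6 Gy for alkaline comets, and lyse promptly so repair doesn't mimic protection.
- Run twelve minigels per slide with automated scoring, counting 50 cells in each of two gels. Include irradiated and unirradiated vehicle, each compound alone, and a reference such as cysteamine or WR-1065 at a few millimolar. If a compound alone raises damage, even with good viability, lower its concentration or shorten the pretreatment before judging protection.
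- Repeat on another day, and reserve the five-dose curves and three donors for the best four or five. A reproducible 20 to 25% reduction is a reasonable cutoff if it clears your control scatter.

That should take roughly a month before confirmation. Freeze one large lymphocyte preparation in single-use aliquots to remove donor variation, checking background damage after thawing. First run a few of your old successes and failures through the shortened assay to make sure it separates them.

If scoring or irradiator access is the bottleneck, γH2AX by flow cytometry, about 30 to 60 minutes after 2 Gy, lets you expose whole plates and stain later, although kinase inhibitors can give false hits. Keep the plasmid assay for explaining mechanism, since using it as a gate also discards compounds that need metabolism or induce cellular defences. Those deserve an overnight pretreatment. Confirm finalists by micronucleus or clonogenic assay, because fewer initial breaks doesn't always mean better survival.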